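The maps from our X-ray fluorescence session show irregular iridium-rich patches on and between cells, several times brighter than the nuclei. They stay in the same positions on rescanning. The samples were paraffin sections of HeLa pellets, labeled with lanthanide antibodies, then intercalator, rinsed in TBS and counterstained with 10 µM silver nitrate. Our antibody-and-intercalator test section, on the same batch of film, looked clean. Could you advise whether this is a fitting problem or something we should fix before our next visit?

This is most likely a real deposit, so I'd fix the preparation by dropping the silver. Even dilute silver nitrate applied after iridium intercalator can form flakes containing both metals, and your clean silver-free section points to this step. Chloride from TBS may contribute, but the mechanism is uncertain. Intercalator aggregates or dried droplets come second.

Rescanning can't exclude a fitting error, so compare summed raw spectra from patches and nuclei. Real iridium gives Lα at 9.18 keV and Lβ near 10.7 keV. Silver has no lines there, but if the peaks are missing, refit with zinc and all your lanthanides included. Also look for silver and chlorine in the patches, remembering that silver L lines overlap argon.

Before your visit, I'd compare these sections:

- Repeat the current protocol as a reference.
- Omit silver and finish with TBS, then a brief dip in ultrapure water. This is the version I'd take. Get outlines from membrane and cytoplasmic antibodies, or aligned H&E after scanning.
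- Only if silver is essential, try silver alone and both stains, washing three times in water before fresh 10 µM silver nitrate in the dark, and again afterward. Removing chloride, diluting or reversing the order may not help, so require no flakes and a preserved nuclear pattern.

Screen them by darkfield microscopy or SEM-EDS. If particles persist without silver, use fresh, spun intercalator and keep sections wet until the final rinse. Bring silver-free sections regardless.

For the existing maps, mask the patches and exclude affected cells from both iridium and silver measurements.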